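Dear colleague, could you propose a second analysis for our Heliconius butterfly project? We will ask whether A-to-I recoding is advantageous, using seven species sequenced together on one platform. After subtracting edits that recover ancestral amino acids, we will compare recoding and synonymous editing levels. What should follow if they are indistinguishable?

Sequencing everything together makes a run effect an unlikely culprit. I'd question the subtraction, which equates formerly acceptable with currently best. That shortcut hides cases where having both old and new is better than either alone. In your butterflies, it could remove beneficial protein mixtures and leave a falsely flat comparison.

Recovering an ancestral residue doesn't establish compensation, so send me the unfiltered sites. I'll bound how many must prefer G if editability is useless, calling ancestral editing without each tested descendant.

The ceiling on A-preferring sites is the strong synonymous count (above 10%) times the weak recoding-to-synonymous ratio (below 5%). This assumes that weak sites prefer A and stronger unwanted editing is purged at least as thoroughly. I'll simulate that class at the background nonsynonymous A-to-G rate, and the remaining strong recoding sites at the synonymous rate, to see whether real substitutions are too few.

Cephalopod evidence is mixed between labs and may not transfer, so please test any deficit by altering first the species list, then only the ancestral editing rule.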